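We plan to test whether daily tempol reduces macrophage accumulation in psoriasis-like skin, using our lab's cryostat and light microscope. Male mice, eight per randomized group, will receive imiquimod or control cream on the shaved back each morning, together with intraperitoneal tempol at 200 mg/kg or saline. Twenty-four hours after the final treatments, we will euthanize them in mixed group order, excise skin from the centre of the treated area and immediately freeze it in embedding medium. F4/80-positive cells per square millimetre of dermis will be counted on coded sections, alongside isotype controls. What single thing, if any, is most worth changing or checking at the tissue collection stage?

The measurement is the density of F4/80-positive cells in dermis, so collection must preserve the antigen and yield comparable dermis from every group. F4/80 staining is well established in frozen mouse tissue, and immediate freezing avoids the masking caused by prolonged fixation. Neither imiquimod nor tempol gives a reason to expect otherwise.

Tempol is redox-active and could in principle disturb enzyme-based detection. However, it is rapidly reduced and cleared, collection comes a day after the last dose, and sections are washed before development. Time of collection could also influence leukocyte numbers, but mixed euthanasia order spreads that effect across groups.

The next requirement is comparable sampling. Cream coverage is least reliable at the margins, which central excision avoids. Back skin also varies with hair cycle, and males may have bite wounds, but randomization makes pre-existing differences a source of scatter, and a fixed sampling site prevents selection of the worst-looking lesion.

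Geometry deserves the closest look, because thin control skin curls more readily than thickened skin and may be cut obliquely. That would inflate an epidermal thickness measurement. Here, however, an oblique cut increases both the dermal area and the number of cells sampled, so modest tilting has little effect on their ratio, and ordinary on-edge embedding is sufficient. Oedema can dilute cell density, but it is present in the living animal and would not be remedied by collecting differently.

Finally, the dermis must remain distinguishable from the epidermis, whose Langerhans cells also express F4/80. Promptly frozen skin preserves that boundary well enough for light microscopy, and coding keeps borderline decisions from favouring one group.

None of these risks is likely to distort the tempol comparison through the way tissue is taken. Collection can go ahead as planned.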